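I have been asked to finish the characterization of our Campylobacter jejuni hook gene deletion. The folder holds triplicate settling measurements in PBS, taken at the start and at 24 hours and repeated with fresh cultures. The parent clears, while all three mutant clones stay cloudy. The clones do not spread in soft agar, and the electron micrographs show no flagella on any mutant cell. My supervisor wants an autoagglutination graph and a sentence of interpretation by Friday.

A hasty graph of final OD alone would mistake differences in starting density for differences in clumping, so I will normalize each tube to its own first reading.

Do I also need to question the buffer? That matters when flagella are only partly impaired. Such cells can settle like their parent in PBS or plain Mueller-Hinton broth, and it may take Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours, to tell them apart. But these micrographs show no flagella at all. PBS is generally adequate for complete loss, and the cloudy tubes are just what that loss predicts. There is no hidden intermediate behavior for another medium to uncover.

I will therefore use the existing data. For each tube I will calculate 100 × (initial OD − 24-hour OD) / initial OD, average the triplicates within each run, and plot the independent runs for each clone beside the parent. My sentence will say that the deletion strain lacks flagella and is defective in autoagglutination in PBS at 24 hours.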